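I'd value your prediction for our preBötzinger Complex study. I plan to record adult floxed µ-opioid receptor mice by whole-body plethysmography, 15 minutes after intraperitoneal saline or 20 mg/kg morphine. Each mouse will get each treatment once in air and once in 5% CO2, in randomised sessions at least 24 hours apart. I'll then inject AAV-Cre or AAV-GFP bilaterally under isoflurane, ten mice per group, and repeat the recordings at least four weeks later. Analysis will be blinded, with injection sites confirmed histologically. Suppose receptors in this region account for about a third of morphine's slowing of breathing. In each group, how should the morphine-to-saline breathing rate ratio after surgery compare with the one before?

My first thought is what the early morphine does besides slowing breathing. If it left lasting tolerance, the later ratio would rise without any deletion. But each mouse gets only two doses before surgery, followed by at least four drug-free weeks. Tolerance from so little exposure should be slight and fade within days, and respiratory tolerance develops relatively weakly anyway. To mimic the deletion it would have to remove a third of the drug's effect a month later, and it would appear in the GFP mice too.

Next I consider the surgery. Isoflurane depresses breathing but will be long gone, while needle injury, capsid and foreign protein expression affect both groups. Cre itself can harm neurons at high expression, which GFP would not fully control for. However, damage sufficient to distort the ratio would probably show as altered saline breathing or cell loss in your histology, and I would not expect it at ordinary titres.

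Finally, handling, injection and the chamber arouse mice, and CO2 drives breathing. Those influences accompany both saline and morphine at each stage, so comparing within each gas should leave little systematic drift.

I therefore expect the ratio to stay about the same in the GFP group and to rise in the Cre group, closing about a third of the gap to 1 if deletion is efficient. For illustration, 0.40 would become roughly 0.60, or 0.55 roughly 0.70. The direction should hold in both air and CO2, with incomplete transduction giving a somewhat smaller rescue.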